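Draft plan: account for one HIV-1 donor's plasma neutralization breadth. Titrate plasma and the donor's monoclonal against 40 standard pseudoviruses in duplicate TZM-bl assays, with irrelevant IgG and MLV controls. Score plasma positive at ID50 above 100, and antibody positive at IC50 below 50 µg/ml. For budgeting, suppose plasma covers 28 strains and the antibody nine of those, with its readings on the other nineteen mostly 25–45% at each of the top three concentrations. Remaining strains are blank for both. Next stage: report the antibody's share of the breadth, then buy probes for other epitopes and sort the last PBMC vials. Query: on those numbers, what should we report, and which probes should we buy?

By the stated cutoffs, the antibody covers nine of the plasma's 28 strains, or 32%, which tempts me to assign the other nineteen to different epitopes. But those nineteen show 25 to 45% inhibition at each of the top three concentrations. A merely weak antibody should give a rising curve. A flat one suggests that it has saturated its effect on a susceptible fraction of each virus population.

Could that be background? The twelve strains missed by plasma are also blank for the antibody, which argues against toxicity or general interference. Noise would hardly select the same strains as the plasma across three concentrations. Provided the irrelevant IgG and MLV controls are clean, I read this as specific, incomplete neutralization. Env glycan and conformational heterogeneity can produce such plateaus, and an IC50 cutoff scores any plateau below half as no recognition.

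The antibody therefore appears to recognize nearly the whole set that the plasma neutralizes. It cannot reproduce the plasma activity alone, since adding more would not lift a plateau. However, somatic relatives that tolerate the heterogeneity better could do so through the same epitope. A separate specificity remains possible, but would not readily explain the matching strain pattern. Sorting the last cells only with probes for other sites risks discarding the relatives I most want.

I would report nine of 28 neutralized at the IC50 threshold, with partial plateaus on most of the remaining nineteen, giving maximum inhibition for each and not calling 32% the antibody's share. I think it likely, though unproven, that this specificity accounts for most of the breadth. I would budget for native-like Env trimer probes from sensitive strains that preserve this antibody's epitope, with matched epitope knockouts, to recover its relatives. Before ordering or thawing, I would test plasma against epitope knockout versions of a few of the nineteen viruses, buying probes for other sites only if neutralization persists.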